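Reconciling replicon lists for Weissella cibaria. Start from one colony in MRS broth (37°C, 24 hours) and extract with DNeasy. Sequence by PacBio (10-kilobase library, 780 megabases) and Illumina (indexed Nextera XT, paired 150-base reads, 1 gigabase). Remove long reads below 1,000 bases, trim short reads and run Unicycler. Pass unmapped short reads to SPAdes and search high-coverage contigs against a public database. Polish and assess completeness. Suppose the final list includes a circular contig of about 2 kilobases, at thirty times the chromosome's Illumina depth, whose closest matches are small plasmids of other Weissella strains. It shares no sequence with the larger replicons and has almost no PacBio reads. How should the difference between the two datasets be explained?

If listing this circle as a plasmid proved wrong despite good polishing and completeness scores, the error would lie in the origin of its reads or in their assembly, since chromosomal marker genes test neither.

An assembler can close a collapsed repeat into a false, high-depth circle. However, thirty copies within a larger replicon would appear abundantly in the PacBio reads and leave junctions with flanking DNA. The near absence of long reads and the lack of shared sequence argue strongly against this.

Foreign reads are the other possibility. For a genome of roughly 2.5 megabases, 1 gigabase gives about 400-fold coverage, putting the circle near 12,000-fold, or roughly 2% of all Illumina bases. Index misassignment usually transfers a fraction of a percent of another library, so the donor would have to be dominated by this one sequence. Contamination by another Weissella should bring chromosomal DNA too, and the database matches do not suggest a vector or sequencing control. Nextera amplification can skew depth, but cannot invent a coherent Weissella plasmid.

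The library methods, by contrast, predict the discrepancy. DNeasy recovers small circles along with chromosomal fragments. A 2-kilobase circle largely survives shearing aimed at 10 kilobases, leaving no ends for PacBio adaptor ligation, and any linearised copies are depleted by size selection or size-biased cleanup. The 1,000-base read filter contributes little, because a full-length read would pass it. Nextera's transposase inserts directly into intact circles, so the same molecules are readily sequenced by Illumina.

The contig is therefore best explained as a real, small, multicopy plasmid that was largely excluded during PacBio library preparation, and it should stay on the replicon list. The thirtyfold depth is only a rough guide to copy number. If physical confirmation is wanted, outward-facing PCR and a plasmid preparation run on a gel would supply it.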